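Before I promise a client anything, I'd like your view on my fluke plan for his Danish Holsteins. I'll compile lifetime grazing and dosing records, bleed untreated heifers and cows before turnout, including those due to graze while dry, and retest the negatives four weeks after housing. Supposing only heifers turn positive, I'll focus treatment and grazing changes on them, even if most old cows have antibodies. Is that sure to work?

No, but it is the right thing to try first. Old cows can carry antibodies without evident transmission on their present pasture, probably because flukes picked up as heifers live for years untreated. Antibody levels and faecal tests alone cannot date those infections, whereas your retest detects new ones. Cows staying negative would show low risk that season, although light transmission can escape a small group and a wetter year may differ. Start with the heifers, retest negative cows each season, and extend control to the cows and their pastures if they seroconvert.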